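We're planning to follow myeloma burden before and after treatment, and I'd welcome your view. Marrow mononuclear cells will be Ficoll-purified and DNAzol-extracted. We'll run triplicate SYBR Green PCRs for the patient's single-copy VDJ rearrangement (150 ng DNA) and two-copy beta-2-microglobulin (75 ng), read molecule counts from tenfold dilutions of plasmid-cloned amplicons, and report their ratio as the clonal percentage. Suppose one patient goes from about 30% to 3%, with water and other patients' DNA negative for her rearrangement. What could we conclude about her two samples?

Let's follow a myeloma cell out of the marrow. It is pulled from its niche, mixed with some blood, left waiting in a tube and spun over Ficoll. It may shed surface CD138 and begin to die, but its VDJ rearrangement stays the same, and DNAzol ends any further response. What matters is whether it reaches the extraction. Blood dilution, patchy disease and losses on the gradient can change its share, so our percentage describes the recovered mononuclear cells. To explain the whole fall, the second sample would need about tenfold worse representation, which is unlikely with comparable, promptly processed aspirates.

Now we follow its DNA into the PCR. The target sits in long genomic strands, while our standard sits in a small plasmid, and the two may amplify differently in the early cycles. That could shift the absolute percentage, perhaps by as much as roughly twofold. But any bias shared by VDJ and beta-2-microglobulin cancels in their ratio, and any constant bias specific to her VDJ assay cancels between her two samples. To manufacture the fall, we would need a change of about 3.3 cycles in one assay relative to the other, between samples prepared the same way. Plasmid calibration gives us no reason to expect that.

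We can also check the counting. Our 150 ng represents roughly 23,000 cells, each tumour cell contributing one VDJ copy. The 75 ng represents half as many cells with two reference copies each, so the direct ratio is already the right one. At 3% we still have roughly 700 targets per well, comfortably above sampling noise, and the negative controls argue against contamination or nonspecific signal.

We can conclude that her clone makes up about tenfold less of the second mononuclear sample, a reduction of roughly 90%, with residual disease clearly present. That is consistent with a substantial treatment response. The fold change is firmer than the exact values of 30% and 3%, and neither is a direct measure of whole-body burden.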